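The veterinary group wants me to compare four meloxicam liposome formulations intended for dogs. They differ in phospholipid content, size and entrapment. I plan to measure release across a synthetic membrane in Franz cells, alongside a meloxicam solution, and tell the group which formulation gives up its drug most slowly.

A rushed answer could credit the liposomes with a delay that belongs to the membrane. With ethanolic quercetin vesicles, a lipid-rich formulation is about three times slower through nylon than through PTFE and moves from fastest to slowest, while the solution rate hardly changes. Whether meloxicam liposomes behave that way is unknown to me. Seeing my solution race ahead of them will therefore not qualify a membrane.

First, I will obtain two materials with the same pore size, our usual one and an alternative, and wet both completely.

Next comes the essential part. All four formulations and the solution go on both materials, in replicate, under identical conditions. The one with the most lipid is the last I would leave out. I still need the others, since the affected quercetin formulation also has bigger vesicles and higher entrapment, and lipid alone may not predict trouble.

For each cell, I will plot cumulative release, fit the linear region in the same way throughout, and take the rate from the slope and the lag from the time intercept. I will also test the receptor fluid for lipid, since vesicles crossing over could be counted as released drug.

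Afterwards I will snip up every membrane, sonicate the pieces in 1 mL of ethanol for 15 minutes and assay the extract for retained meloxicam, using no nylon filters.

Then I will set rate, lag and retention side by side for each sample. A mismatch reveals membrane interference without telling me its mechanism, and a match leaves room for a bias common to both.

If the materials agree and hold little drug, I will stay with our usual one. If they differ by more than replicate scatter, I will rank on the one with low retention and shorter lags, as long as its receptor is free of lipid. If neither passes, I will bring in a third material.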